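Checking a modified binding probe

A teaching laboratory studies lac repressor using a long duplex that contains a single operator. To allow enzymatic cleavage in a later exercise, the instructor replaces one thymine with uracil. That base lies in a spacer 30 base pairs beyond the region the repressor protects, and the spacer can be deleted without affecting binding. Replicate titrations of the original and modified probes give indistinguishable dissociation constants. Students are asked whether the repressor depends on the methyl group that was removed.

An unchanged affinity after uracil substitution can mislead when the thymine belongs to the DNA that a protein occupies. There, loss of a methyl may allow the complex to settle into another conformation of similar stability. A negative result at such a position calls for a comparison of cytosine with 5-methylcytosine, together with footprints of free and bound DNA.

This thymine, however, sits about three helical turns outside the protected region, in DNA that the repressor can do without. There is no interaction at that position for a rearrangement to replace. The ordinary reading is therefore correct, and further substituted duplexes would add nothing useful.

Students should divide the Kd of the uracil probe by that of the original, take the natural logarithm and multiply by RT, which is 0.59 kcal/mol at 25 °C. They should report the value with its replicate uncertainty. Since it cannot be distinguished from zero, they can conclude that this methyl makes no detectable contribution to repressor binding, and the class can use the probe as planned.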